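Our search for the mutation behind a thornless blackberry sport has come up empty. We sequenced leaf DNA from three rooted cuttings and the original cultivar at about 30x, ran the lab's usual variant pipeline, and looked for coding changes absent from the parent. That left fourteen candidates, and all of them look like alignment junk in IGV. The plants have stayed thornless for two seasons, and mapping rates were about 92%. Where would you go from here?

I'd look for a mutation confined to the epidermis. Thornless blackberry sports are often periclinal chimeras, with a mutant L1 layer over normal inner tissue, and cuttings preserve that arrangement. L1 supplies a minority of leaf DNA, so the allele might appear in only one to three reads at 30x, especially in a polyploid, and your pipeline would discard it.

Check root suckers or grow shoots from root cuttings, which arise from inner tissue. Thorny shoots would confirm a chimera. Meanwhile, merge the three cuttings' reads to get about 90x and run a somatic caller such as Mutect2, with the parent as the normal. Include noncoding variants.

The best new data would come from epidermal peels or trichomes, sequenced to 60 to 100x alongside roots from the same plant. Look for alleles enriched in the epidermis and absent from roots and parent, then confirm them by deep amplicon sequencing.

If root shoots are thornless too, or the epidermis yields nothing, suspect a transposon insertion, structural variant or sequence missing from your reference. Compare long reads from the sport against an assembly of its own parent. RNA sequencing of young stem tips, where prickles are forming, can then help rank candidates or reveal a silenced gene.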